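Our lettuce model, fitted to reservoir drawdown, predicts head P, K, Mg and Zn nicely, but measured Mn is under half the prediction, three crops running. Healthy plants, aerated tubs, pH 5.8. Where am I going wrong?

Your model probably counts Mn that never entered the plants. In aerated tubs, anywhere from none to over half of the Mn drawdown can be missing from the crop, even with chelate, pH 5.8 and other nutrients balancing. Precipitation or bacterial oxidation is plausible, but the cause is uncertain. Next likeliest is real uptake retained in trimmed outer leaves, which are much richer in Mn than young ones. Roots hold some, but don't assume they hold the difference. Poor analytical recovery comes a distant third.

To separate them:

1. At harvest, analyze heads, trimmings, roots and sediment separately. Soak some roots and airstones in about 1% ascorbic acid first and analyze the liquid. Brown coatings that clear and release Mn indicate oxides, while Mn-rich trimmings mean your head sample missed part of the uptake.
2. Aerate three plant-free jars for three to five days: fresh solution, used solution with tub scrapings, and used solution with scrapings, boiled and cooled. Match starting Mn, hold pH at 5.8, and filter samples at 0.45 µm before acidifying. Loss mainly in the live jar indicates microbes.
3. If the budget still won't close, digest a certified leaf material to check recovery.

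Refit Mn to tissue concentration times dry mass, with a separate term for unaccounted Mn, and treat drawdown as an upper bound on uptake. A head fraction from your own tissue results will do meanwhile, though it needs rechecking each crop and won't transfer to other systems. With healthy plants and mature leaf Mn above roughly 25 mg/kg dry weight, you needn't dose more.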